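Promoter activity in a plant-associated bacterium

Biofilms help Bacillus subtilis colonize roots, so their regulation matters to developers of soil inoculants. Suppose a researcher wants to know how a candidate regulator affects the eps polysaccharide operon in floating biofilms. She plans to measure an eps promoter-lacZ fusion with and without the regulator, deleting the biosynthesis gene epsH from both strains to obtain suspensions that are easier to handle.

A quick reading would assign the resulting fold change to normal biofilms, although neither strain makes one. Such a transfer can fail. In Vibrio fischeri ES114 held static in calcium-supplemented LBS, loss of LitR about doubles sypA reporter activity in a sypQ mutant while barely affecting it in matrix-producing cells. The discrepancy is established only in that system, so Bacillus needs its own check.

Grow the wild type, regulator mutant, epsH mutant and double mutant under pellicle-forming conditions, together with a promoterless strain. Assay a standard aliquot, then lyse the rest, including floating and attached material. Total harvesting awaits validation but is the natural first defense against unrepresentative samples. Check lysis by microscopy and express activity relative to protein.

Calculate the regulator's fold effect in each background. Differences limited to aliquots hint at measurement bias, while residual clumps or near-background signals call for a better assay. Adopt the epsH pair if whole cultures agree. If they conflict, describe normal biofilms using whole cultures of the pair with an intact eps operon.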